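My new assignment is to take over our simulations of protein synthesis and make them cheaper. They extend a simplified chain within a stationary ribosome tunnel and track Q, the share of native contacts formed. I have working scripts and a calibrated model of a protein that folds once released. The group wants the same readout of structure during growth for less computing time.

Cutting the time between additions is the obvious saving, but that time also lets the chain move outward. Without enough of it, residues seem to congest the tunnel and push Q artificially high, however late the protein folds.

I will pair each proposed interval with one tenfold longer, run roughly 40 independent trajectories for both, and compare average Q at each length. The fastest setting that matches its partner within uncertainty wins. Congestion has only indirect support, so I will also see whether any extra contacts dissolve when I suspend elongation.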